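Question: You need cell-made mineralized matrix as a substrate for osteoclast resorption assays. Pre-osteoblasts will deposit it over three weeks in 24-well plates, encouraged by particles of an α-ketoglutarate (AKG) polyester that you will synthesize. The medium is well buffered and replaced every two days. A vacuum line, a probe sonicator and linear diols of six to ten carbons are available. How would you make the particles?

Model answer: Acidification is the familiar objection to degrading polyesters, but buffering and frequent feeding should take care of it.

The weightier matter is that a structural component has to be chosen for something that cells will eat. When a carrier breaks down, its building blocks become part of the treatment, even those picked only for their physical properties. In this case hydrolysis frees as many diol molecules as AKG molecules. A three-week culture invites the most hydrophobic diol, for lasting release, but if the cells tolerate it poorly, the additive could leave less matrix than no additive at all.

Which diol is suitable has to be known from cells. Particles made with 1,10-decanediol suppress osteoblast differentiation and heighten inflammatory responses in stimulated macrophages, and the diol's toxicity probably contributes. With 1,8-octanediol, differentiation and mineralization rise, and macrophage cytokines barely change. Tolerability should therefore outrank slow hydrolysis.

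I would melt equal masses of AKG and octanediol, stir at 120 °C under vacuum for 36 hours, and precipitate from dichloromethane into methanol. I would then emulsify 50 mg of polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol, sonicating for two minutes because smaller particles are more potent. Before making plates in quantity, I would titrate around 20–30 µg per well and confirm more mineral than in untreated, diol-only and size-matched PLGA wells.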